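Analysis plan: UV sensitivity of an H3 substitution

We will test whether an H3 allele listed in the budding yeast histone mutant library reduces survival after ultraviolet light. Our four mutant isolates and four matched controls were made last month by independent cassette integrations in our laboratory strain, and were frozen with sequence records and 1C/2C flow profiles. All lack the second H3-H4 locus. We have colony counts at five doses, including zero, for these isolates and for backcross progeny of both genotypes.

We will divide each isolate's dilution-corrected counts by its unirradiated count and compare log survival between genotypes across doses, treating isolates as the replicates. The progeny will show whether any sensitivity follows the allele.

A stock taken directly from the library would first need rebuilding, since unnoticed diploidization or secondary mutations could distort its phenotype. Our strains are already fresh, independent haploid integrants with matched controls, so no further construction is planned. A difference that recurs across isolates and segregates with the allele will be attributed to the substitution.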